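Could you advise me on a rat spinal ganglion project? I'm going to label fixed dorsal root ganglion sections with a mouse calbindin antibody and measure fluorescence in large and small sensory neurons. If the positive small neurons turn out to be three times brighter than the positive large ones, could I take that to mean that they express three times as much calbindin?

That result alone would establish a threefold difference in labeling. In mouse retina, two parvalbumin stains can pick out the same cells yet disagree over whether the large ones are bright. Your calbindin stain may behave differently, but your conclusion rests on brightness, so I would check it this way.

1. Co-stain reporter-free sections with your antibody and an independent calbindin antibody, using spectrally distant dyes.
2. Exchange the dyes on a neighboring section, and keep all images below saturation.
3. Draw outlines from a general neuronal marker and measure both stains inside them.
4. For each stain, subtract background and divide the small-neuron mean by the large-neuron mean.

Similar ratios throughout support an expression difference. If a discrepancy moves with the dye, examine detection. If it moves with the antibody, titrate both and run each separately. Should it persist, try mass spectrometry of sorted neurons instead of averaging.

Claim higher expression once it is confirmed. Meanwhile, describe labeling intensity and state the antibody and imaging setup.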